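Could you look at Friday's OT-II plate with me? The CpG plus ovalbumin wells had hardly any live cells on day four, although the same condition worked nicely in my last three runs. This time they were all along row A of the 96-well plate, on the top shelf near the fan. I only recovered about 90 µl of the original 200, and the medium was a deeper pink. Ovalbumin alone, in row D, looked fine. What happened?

Those wells almost certainly dried down. Going from 200 to 90 µl roughly doubles the salt concentration, which is enough to kill the cells, and row A beside the fan is where you would expect the worst evaporation. The deeper pink fits concentrated, more alkaline medium, whereas overgrown cultures would have turned yellow. With three good runs behind you, I wouldn't suspect the CpG, but I would repeat the comparison, since treatment and position are confounded on this plate.

If you still have it, compare the volumes in any untouched edge and inner wells. Loss mainly around the perimeter confirms an edge effect, while substantial loss in the middle too suggests a dry incubator.

For the next run:

1. Use only the inner 60 wells, B2 to G11, and fill the perimeter and unused wells with 200 µl of sterile PBS or water.
2. Check the incubator's water tray and door seal, because losing over half the volume is a lot even for an edge well. If other people's cultures also look pink, check the CO2 independently.
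3. Move the plate to a middle or lower shelf, away from the fan and door, with the lid properly seated.
4. Spread each condition's triplicates across different rows, keeping the CpG stock and dose the same.
5. Look at the liquid levels on days one and two. If they are dropping, put the plate in a loosely covered box with a dish of sterile water, or use a breathable sealing membrane under the lid. Avoid airtight wrapping, as the medium needs CO2 exchange.

Weighing the plate at setup and again the next day gives you an early warning, since each milligram lost is about a microlitre.

If the CpG wells still die at full volume, recheck the dilution and try a fresh aliquot in a short titration. I expect moving the wells and restoring the humidity will be enough.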